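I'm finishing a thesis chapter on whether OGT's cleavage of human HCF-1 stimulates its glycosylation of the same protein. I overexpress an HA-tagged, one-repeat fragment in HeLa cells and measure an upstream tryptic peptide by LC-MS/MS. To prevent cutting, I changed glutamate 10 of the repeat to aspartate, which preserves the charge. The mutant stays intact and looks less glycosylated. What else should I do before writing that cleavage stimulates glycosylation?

That claim needs a different way of preventing cleavage. Even aspartate can suppress upstream glycosylation, probably because OGT still docks on the repeat and becomes trapped on a site it cannot cut. Preserving the charge does not protect you.

First, restore glutamate 10 and disrupt docking by substituting alanine for threonines 17, 19, 21 and 22. Make this your principal control, and back it with a construct lacking the entire repeat. OGT can reach the upstream region without the repeat.

Next, check that neither is cleaved, and compare OGT binding across all constructs with UDP-GlcNAc added. Without it, you could miss tighter binding.

Finally, digest the wild-type precursor and product separately, alongside the mutants. Express each glycoform as a share of that peptide's summed signal, counting the unmodified form.

Expect both new constructs to resemble wild type. If only the aspartate mutant drops, report a mutation artifact. Should both new constructs drop too, lost cleavage and lost recruitment both remain possible. The artifact's size is poorly established, so measure it against your own replicate scatter.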